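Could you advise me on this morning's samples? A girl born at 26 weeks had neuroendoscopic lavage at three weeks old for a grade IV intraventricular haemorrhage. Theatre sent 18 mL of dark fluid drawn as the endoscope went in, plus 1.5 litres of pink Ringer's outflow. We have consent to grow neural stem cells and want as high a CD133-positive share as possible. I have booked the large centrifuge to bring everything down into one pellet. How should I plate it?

Fluid drawn before irrigation grows into much more CD133-rich cultures than the washes that follow. Expect around two thirds positive cells from the former and around a quarter from the latter, even after three passages. Making one pellet would probably cost you purity, so grow the 18 mL by itself.

Spin it now at 370 × g for 10 minutes. Resuspend the pellet, red cells included, in DMEM/F12 containing N2, B27, nonessential amino acids, antibiotics, heparin at 2 µg/mL, EGF and FGF2 at 20 ng/mL each, and LIF at 10 ng/mL. Plate on Matrigel and replace the medium after 24–48 hours. From the first split onward, seed 12,000 cells/cm².

At passage 3, measure CD133 by flow cytometry and confirm that CD45 is absent. If you need greater purity, sort the expanded cells with CD133 magnetic beads.

The outflow does hold some stem-like cells and can serve as a separate backup. This advice rests on few infants, and donors vary widely, so stain that backup at the same passage to see the difference for yourself.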